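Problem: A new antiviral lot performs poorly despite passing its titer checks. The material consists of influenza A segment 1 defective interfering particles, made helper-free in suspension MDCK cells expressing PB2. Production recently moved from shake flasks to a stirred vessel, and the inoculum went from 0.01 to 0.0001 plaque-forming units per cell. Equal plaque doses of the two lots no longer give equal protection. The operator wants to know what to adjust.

Likely cause: Sparse inoculation let particles without the interfering segment multiply. Cellular PB2 makes that segment optional, so both plaque and hemagglutination titers can stay normal as potency falls.

Remedy: Return to 0.01 as a starting point, allowing more co-infection to restore the segment. In each lot, quantify the deletion junction by RT-qPCR and divide by the average of segments 5 and 8. A reduced ratio supports this explanation, although only indirectly. Accept replacement material on its suppression of a low challenge, around 0.01, in cells lacking PB2.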